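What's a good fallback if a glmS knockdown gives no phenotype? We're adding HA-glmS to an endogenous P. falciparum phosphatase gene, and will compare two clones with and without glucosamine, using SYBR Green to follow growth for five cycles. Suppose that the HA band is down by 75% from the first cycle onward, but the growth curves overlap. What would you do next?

People will tell you to wait longer, but five cycles of sustained reduction is already a fair test.

Ask instead what the 75% is subtracted from. Your yardstick is itself a product of genetic manipulation, and when manipulation inflates a starting value, even a steep fall can end in the ordinary range.

Your treated clones might therefore grow well because they still have plenty of phosphatase, and you'd drop a gene that matters. The cassette alone can raise expression two- to threefold. Nobody knows why, or how widely this applies.

So repeat the growth assay with the untagged parent alongside, both with and without glucosamine, in three biological replicates. Measure stage-matched expression with a native antibody. Failing that, use efficiency-corrected RT-qPCR within the unaltered coding region, remembering that RNA is only a proxy. If treated clones sit near the untreated parent's level, you need stronger depletion or a conditional deletion.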